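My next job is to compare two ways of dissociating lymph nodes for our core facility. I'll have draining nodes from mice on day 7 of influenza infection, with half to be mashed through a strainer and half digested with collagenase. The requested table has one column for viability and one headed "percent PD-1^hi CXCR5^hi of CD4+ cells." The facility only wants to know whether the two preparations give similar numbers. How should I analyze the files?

I'll draw one PD-1/CXCR5 gate and apply it to both preparations under matched settings. Day 7 would matter if I were calling these cells germinal center Tfh, since that gate fills before the centers form, with cells only partway up in Bcl6. Reports vary by lab, so for that claim I'd check Bcl6 brightness and look for the centers. But this table states a gate frequency and says nothing about location or maturity. Ordinary gating does that job, and I'll enter the percentages under the existing heading.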